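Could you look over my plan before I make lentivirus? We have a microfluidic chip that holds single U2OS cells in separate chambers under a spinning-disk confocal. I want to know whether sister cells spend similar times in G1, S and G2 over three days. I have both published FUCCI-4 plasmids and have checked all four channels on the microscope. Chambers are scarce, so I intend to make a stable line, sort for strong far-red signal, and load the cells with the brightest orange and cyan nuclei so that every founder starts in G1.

Change the construct first. Your far-red signal is H1-Maroon1, and stable lentiviral expression of this histone fusion can impair U2OS proliferation. Sisters might then share a delay caused by their reporter. It shows mitotic condensation, which you do not need for scoring G1, S and G2.

1. Check the SLBP plasmid map, excise H1-Maroon1 with EcoRI, gel-purify and religate the backbone, and sequence the junction.
2. Give that vector neomycin resistance and the Geminin/Cdt1 vector hygromycin resistance. Package separately, transduce with both, and select with both drugs.
3. Sort founders with low Geminin, moderate SLBP and modest Cdt1. The brightest orange and cyan cells are often quiescent or senescent, and would occupy chambers while dividing late or never. Set the upper boundary by staining a parallel culture for low Ki67 and high p21.
4. Track nuclei on the three merged channels, checking sister assignments by eye at division.

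Evidence for the growth defect is limited, and its size is uncertain. Compare your line's growth with parental cells and run a three-day pilot on the chip.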